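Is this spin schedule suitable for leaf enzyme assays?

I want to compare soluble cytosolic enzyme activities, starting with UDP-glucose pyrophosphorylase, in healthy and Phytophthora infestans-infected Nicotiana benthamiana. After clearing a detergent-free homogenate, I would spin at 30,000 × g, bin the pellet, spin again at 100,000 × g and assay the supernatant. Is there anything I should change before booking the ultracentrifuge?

Your schedule is suitable. Binning that pellet is a mistake in a different experiment on the same leaves, namely immunopurifying clathrin or Ara6 compartments to look for RXLR effectors. Those effectors are recovered mainly from the 30,000 × g pellet, with only a little coming from the subsequent 100,000 × g pellet.

You are assaying soluble enzymes in the final supernatant. They stay in solution through both spins, and all the membranes are unwanted, whichever pellet they land in. I would run it like this.

1. Harvest equal masses of healthy and infected tissue from leaves of matching age, with several independent plants per group.
2. Homogenize gently in ice-cold, detergent-free buffer containing protease inhibitors and an osmoticum such as sucrose. Gentle handling limits the release of soluble proteins from organelles.
3. Filter, then clear at 1,000 × g for 10 min and 16,000 × g for 40 min, keeping everything at 4 °C.
4. Spin at 30,000 × g for 1 h. Transfer the liquid to ultracentrifuge tubes and discard the pellet.
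5. Spin at 100,000 × g for 1 h, and draw off the supernatant without disturbing the sediment.
6. Desalt into assay buffer to remove metabolites that could interfere with a coupled assay.
7. Measure protein and assay promptly. Include a blank without substrate, and check that the rate is linear with time and with the amount of extract.

Process healthy and infected samples together so that they spend the same time on ice. Report activity per gram of tissue as well as per milligram of protein, since infection can change the leaf's protein content. Sampling early in infection will also limit the contribution of the pathogen's own enzymes.

Book the ultracentrifuge, discard both pellets and assay the supernatant.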